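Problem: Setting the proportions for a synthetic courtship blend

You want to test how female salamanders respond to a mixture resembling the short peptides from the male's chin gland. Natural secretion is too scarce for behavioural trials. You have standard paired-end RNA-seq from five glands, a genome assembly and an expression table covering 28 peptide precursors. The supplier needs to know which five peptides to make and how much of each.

The usual approach is to mix the top five in proportion to whole-transcript TPM, but this can make a barely produced peptide a main ingredient. Some precursor genes have few reads in their short coding sequence (CDS) and a great many in a long 3′ untranslated region (UTR). TPM credits them all to the peptide, and length normalisation does not undo that.

To fix this, base the recipe on CDS coverage.

1. Confirm that the libraries sample whole transcripts. The procedure is unsuitable for 3′-tag data, which target UTRs by design.

2. Make spliced alignments to the genome, and use them to repair missing or misdrawn CDS annotations. Do not use isolated CDSs as the reference when they are about as short as the fragments.

3. Restrict counting to each precursor's CDS, leaving out both UTRs. This is the decisive change. Split multimappers fractionally and treat inseparable paralogues as one group.

4. Obtain depth by dividing aligned CDS bases by CDS length, with mate overlaps counted once. Using bases stops partly overlapping fragments from inflating the shortest genes.

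5. Scale each gland's depths so that all coding genes total one million, then rank the five-gland means.

6. Compare with the original TPM, and divide each gene's 3′ UTR depth by its CDS depth. There is no accepted threshold, so judge against transcripts of similar length in that library. High ratios throughout point to degraded, poly(A)-selected RNA. A lone high ratio points to a gene-specific effect or faulty annotation or mapping.

7. Inspect coverage for each proposed ingredient and each gene whose position changed greatly. Require reads over the mature peptide, and use the CDS values wherever UTR reads caused the conflict.

8. Select the top five, and give each a provisional molar share equal to its value divided by their combined value.

Support for this correction comes from only a handful of genes, and it cannot account for translation, processing or peptide stability. If you can collect even a little secretion, check the ingredients by mass spectrometry before ordering.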